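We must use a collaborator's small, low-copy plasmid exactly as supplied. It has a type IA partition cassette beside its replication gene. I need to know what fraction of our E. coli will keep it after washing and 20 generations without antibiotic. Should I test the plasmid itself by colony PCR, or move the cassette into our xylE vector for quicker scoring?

Best answer: Antibiotic carryover is the usual worry, but your wash deals with it.

More interesting is the spreading protein encoded next to an essential gene. Such proteins can silence nearby DNA, so ParB might hamper replication and make a good cassette look useless. When the cassette is what is being judged, that calls for flanking lac operators plus lacIq on the backbone, which probably confine ParB.

You, however, are judging a plasmid that cannot be changed. Any silencing in your test will also occur in use, so it belongs in the answer. Test the plasmid itself, with no roadblocks. Plate without selection, and divide PCR-positive colonies by all colonies tested.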